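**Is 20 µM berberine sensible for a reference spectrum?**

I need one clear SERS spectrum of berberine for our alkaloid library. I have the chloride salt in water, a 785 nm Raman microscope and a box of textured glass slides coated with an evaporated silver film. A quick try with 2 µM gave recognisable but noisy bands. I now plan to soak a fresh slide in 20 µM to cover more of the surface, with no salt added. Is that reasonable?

**Best answer:** Yes, go ahead. More berberine can mean less signal when it is also responsible for aggregating a silver colloid. With hydroxylamine-reduced silver and no salt, the response peaks near 1 µM and is several times weaker at 10 µM, because the dose decides which clusters form. Your silver is a film fixed to glass, so there is no aggregation to control. The signal should rise with coverage and then level off. Soak at 20 µM, rinse briefly, average several spots and compare the result with a slide soaked in water.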